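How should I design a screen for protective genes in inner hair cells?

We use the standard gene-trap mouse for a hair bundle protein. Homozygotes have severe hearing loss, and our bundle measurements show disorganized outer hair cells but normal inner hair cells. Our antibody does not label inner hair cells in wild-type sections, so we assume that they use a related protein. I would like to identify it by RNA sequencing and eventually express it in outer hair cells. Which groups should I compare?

Most people would begin by sorting both cell types and ranking related genes enriched in inner hair cells. That will produce candidates even if no substitute exists. Traps can let some transcript splice past the cassette, so your protective factor might be a remnant of the original protein. Severe hearing loss does not rule that out.

Settle this before paying for the screen. Cross males with a floxed early coding exon, whose loss disrupts the protein, to Sox2-Cre females. Backcross to remove Cre and match backgrounds, intercross, and confirm protein loss on a western with a validated antibody. Then score both cell types in age-matched null, trap and wild-type mice. Check the trap for normally spliced RNA and full-length protein too.

Revisit the staining as well, since sections can miss bundles and expression may be brief. Image a tagged allele in whole mounts at several ages.

If inner bundles fail in nulls, both cell types need your gene and the screen loses its premise. If they stay normal, sequence both cell types from nulls and wild-type littermates.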